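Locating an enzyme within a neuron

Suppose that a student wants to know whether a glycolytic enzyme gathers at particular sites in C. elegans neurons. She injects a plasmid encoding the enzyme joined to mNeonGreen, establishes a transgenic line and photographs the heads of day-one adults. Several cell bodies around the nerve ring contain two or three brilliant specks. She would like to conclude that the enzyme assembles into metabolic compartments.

Repeat the localisation with monomeric EYFP (mEYFP), and examine worms expressing mNeonGreen with nothing attached. A fluorophore that is monomeric in a test tube may still aggregate in a cell. In worm neuronal cell bodies, mNeonGreen produces largely immobile foci of its own, whereas mEYFP remains evenly spread even at high levels. Injecting less DNA or tagging the other end leaves this possible cause in place, and even a single copy can give faint foci.

First, verify that the EYFP carries A206K, without which it too forms some foci. Do not substitute mCherry, which aggregates in vivo.

Second, give the tag-only control the same promoter and expression level as the fusion, and image the same neurons at the same age. Avoid saturation, and compare how large and how common the specks are.

Third, compare the two enzyme fusions at similar abundance, preferably as single-copy insertions or knock-ins. Otherwise a change of dose could be mistaken for an effect of the tag.

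Fourth, measure mobility by bleaching specks and diffuse cytoplasm in about ten worms per condition. Begin with a 200 ms full-power pulse, record for 45 seconds, and adjust until the diffuse control visibly bleaches and refills. Correct for background and imaging losses, then calculate (final − postbleach)/(prebleach − postbleach). Expect tag aggregates to regain only around a third of the lost signal, but remember that real stable assemblies may also recover poorly.

Fifth, check a lysosomal marker, since tags can collect in lysosomes. Acid quenches EYFP, making that explanation unlikely for specks visible with it.

The student may claim compartments when the specks persist with mEYFP at near-native levels, are lacking in the tag-only control and coincide with a marker or antibody stain. Until then, they are possible tag aggregates. A smooth signal cannot exclude misfolded, nonfluorescent material. The evidence behind this advice is narrow and does not cover endogenous fusions, so her own controls must decide.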